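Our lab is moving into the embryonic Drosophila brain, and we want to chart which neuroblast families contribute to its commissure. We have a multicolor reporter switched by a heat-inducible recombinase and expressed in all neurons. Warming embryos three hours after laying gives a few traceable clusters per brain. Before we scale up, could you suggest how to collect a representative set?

First test whether the age at heating changes which families you recover. In the ventral nerve cord, Flybow switching by hs-mFlp5 appears to occur after neuroblasts delaminate, often following their first division. Early heating there undersamples late neuroblasts. That explanation is an inference, and your tissue and constructs may behave differently.

Collect eggs for one hour at 25°C. Give one cohort a single shock at stages 5–8 and another a single shock at stage 11. Start with sealed plates at 37°C for 28 minutes, and adjust for separable clusters. Image both at stages 16–17, then tabulate families by cohort, using position and tract.

If some families turn up mainly after the later shock, retain both cohorts and refine the windows using brain neuroblast formation times. Describe early families from the early cohort. If the later shock adds nothing, your present schedule may suffice.

In either case, compare a few clones with DiI labeling of single neuroectodermal cells before excluding a family from the commissure. Its crossing axon could belong to an unlabeled first-born neuron.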